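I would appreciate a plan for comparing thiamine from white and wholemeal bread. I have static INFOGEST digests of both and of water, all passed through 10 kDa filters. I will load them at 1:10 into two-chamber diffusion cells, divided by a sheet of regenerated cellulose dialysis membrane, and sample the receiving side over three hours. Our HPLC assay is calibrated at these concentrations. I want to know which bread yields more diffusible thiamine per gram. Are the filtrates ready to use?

Digest filtered at 10 kDa can still loosen the junctions between living intestinal cells. On Caco-2 monolayers, it can sharply reduce electrical resistance at 1:10 while MTT appears normal, which is why 3 kDa is preferred there. That advice has had mixed results across laboratories, so check it with resistance readings if you ever move to cells.

Your chambers are separated by cellulose, which has no cells or junctions to damage. The filtrates are ready, and you can proceed as planned.

1. Soak and rinse the membrane as its supplier directs. Mount it and confirm that each chamber seals.
2. Dilute the filtrates 1:10 in the same buffer that you use on the receiving side. Save a portion of each to measure starting thiamine.
3. Load replicate chambers from independent digestions of each bread. Include the water digest to measure reagent background, and a thiamine standard to check passage and recovery.
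4. Hold all chambers at 37°C with the same stirring speed and membrane area, and protect them from strong light.
5. Sample the receiving side at regular intervals, replacing each sample with an equal volume of buffer. Sample the donor side at the end.
6. Measure thiamine by HPLC. The cumulative amount transferred equals the current receiver concentration times the receiver volume, plus all amounts withdrawn earlier.
7. Subtract the water blank and divide by the grams of bread represented in the donor chamber, allowing for every dilution. Use the same fresh or dry weight basis for both breads.
8. Confirm that donor, receiver and withdrawn samples together account for most of the starting thiamine, then compare the breads at matching times.

Describe the outcome as thiamine that diffused under these conditions. It answers your question directly, although it does not measure uptake by the intestine.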